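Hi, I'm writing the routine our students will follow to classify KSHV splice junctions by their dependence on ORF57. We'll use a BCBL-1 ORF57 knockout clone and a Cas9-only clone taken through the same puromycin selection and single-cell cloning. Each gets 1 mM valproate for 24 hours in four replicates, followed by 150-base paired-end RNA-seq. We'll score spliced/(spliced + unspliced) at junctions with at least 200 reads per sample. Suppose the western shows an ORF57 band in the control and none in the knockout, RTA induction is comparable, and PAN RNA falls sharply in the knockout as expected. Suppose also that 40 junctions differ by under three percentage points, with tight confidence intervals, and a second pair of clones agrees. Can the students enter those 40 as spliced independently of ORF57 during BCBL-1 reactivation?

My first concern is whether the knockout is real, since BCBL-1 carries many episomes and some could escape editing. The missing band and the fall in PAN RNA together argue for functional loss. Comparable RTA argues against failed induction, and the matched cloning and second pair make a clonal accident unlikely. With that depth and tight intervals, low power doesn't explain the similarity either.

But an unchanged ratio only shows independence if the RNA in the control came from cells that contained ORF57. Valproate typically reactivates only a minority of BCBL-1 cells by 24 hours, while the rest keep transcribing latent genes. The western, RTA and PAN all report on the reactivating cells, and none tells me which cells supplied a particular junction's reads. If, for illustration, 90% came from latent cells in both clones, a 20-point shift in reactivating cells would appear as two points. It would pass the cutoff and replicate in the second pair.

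Even within reactivating cells, containing ORF57 is different from containing the usual amount. A junction that responds only near the normal level would look identical in a knockout and a weakly expressing control, while a more sensitive target such as PAN could still change. Every sample here is a selected clone, so I have no reference for what normal is.

I could not have predicted from the design that the controls would be weak. It has been found experimentally that clones taken through Cas9 selection can make much less ORF57 than parental BCBL-1 while still giving a band. That knowledge is narrow, and it doesn't prove that any of these junctions is regulated, but agreement between similarly selected clones cannot exclude it.

So I would have the students record the 40 as unchanged between clones, with dependence unresolved. I would add four parental cultures given the same 24 hours of 1 mM valproate, measuring their splicing and using dilutions of their lysate to quantify ORF57 in the controls. Untreated cultures would identify junctions dominated by latent RNA. A strongly induced junction can be entered as independent under these conditions once it also matches between the knockout and cells with parental levels of ORF57.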